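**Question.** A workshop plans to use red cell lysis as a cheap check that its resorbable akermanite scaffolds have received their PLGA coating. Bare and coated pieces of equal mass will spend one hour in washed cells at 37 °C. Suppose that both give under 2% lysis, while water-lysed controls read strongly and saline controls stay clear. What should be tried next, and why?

**Model answer.** The obvious worry is that the assay cannot detect released hemoglobin, but the well-separated controls dispose of that.

More telling is that a continuing reaction has been sampled once, near its beginning. Wherever a response takes longer than the time allowed, capable and incapable samples give the same blank result. In mouse marrow cultures, for example, certain progenitors seem unable to make dendritic immune cells at the usual one-week harvest. They make them in the third week, probably after passing through intermediate stages.

Here the bare ceramic is the late producer, and lysis is its product. Its effect would be understated, and the workshop might discard a workable check in the belief that red cells cannot tell the pieces apart.

Bare and coated akermanite can look alike at one hour and diverge widely by 24 hours, when the bare ceramic may lyse about a third of the cells. Ion release and rising pH are plausible but unconfirmed causes. The workshop should repeat the test with separate triplicates at 1 and 24 hours, holding mass and volume constant. Each time needs its own saline, water and scaffold-only tubes. It should adopt the check only if known bare and coated pieces separate reproducibly at 24 hours.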